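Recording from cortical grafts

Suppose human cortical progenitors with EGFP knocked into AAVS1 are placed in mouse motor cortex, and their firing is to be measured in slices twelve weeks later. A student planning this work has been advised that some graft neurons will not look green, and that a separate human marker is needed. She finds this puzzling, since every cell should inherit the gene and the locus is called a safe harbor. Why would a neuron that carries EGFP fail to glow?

The cause is unsettled. In such grafts, some human neurons show little or no EGFP, and patching by fluorescence passes them over. The evidence is histology without cell counts, so it supplies no percentage.

One possibility is epigenetic silencing during differentiation, which could conceal mature neurons and make the graft seem less developed. Alternatively, expression may be patchy before transplantation or fade regardless of maturity, leaving a representative green sample. Maturation does not always extinguish EGFP, since some green neurons fire and receive synapses.

The procedure is the same under each explanation. Identify graft neurons in fixed sections by staining for STEM121, which marks human cytoplasm, and MAP2, which marks neurons. Keep the green channel free to see which lack native EGFP. Because this stain cannot guide a live recording, fill patched cells with Alexa Fluor 594 and confirm them afterward with STEM121.

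Confirmation does not recover the neurons that were skipped. The student should therefore report her result as the firing rate of EGFP-positive graft neurons at twelve weeks.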